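Residue testing is meant to establish how much metronidazole an egg contained when collected. During weeks of refrigeration, the drug declines for unknown reasons, so a delayed analysis reads low or misses it altogether.

A gel of SpyCatcher and SpyTag, two proteins that bond permanently, is meant to record coupling at a chosen moment. Stored samples can read high, because joining apparently continues after boiling, possibly through refolding. Either way, delay changes what is being measured.

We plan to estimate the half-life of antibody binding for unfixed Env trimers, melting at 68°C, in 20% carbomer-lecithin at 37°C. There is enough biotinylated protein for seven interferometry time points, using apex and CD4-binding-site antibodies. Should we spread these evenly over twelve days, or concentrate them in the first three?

Both schedules follow a mixture that can change between readings. Intact trimer corresponds to the fading drug, and a late start could yield blanks from which no half-life can be fitted. As with the gel samples, holding aliquots adds uncounted reaction time.

Take the concentrated schedule. This adjuvant can eliminate detectable binding within three days even from thermostable trimers, by an unknown mechanism. Both sites disappear together, so neither offers a lasting reference. A longer schedule suits saponin complexes, where about half remains after a week.

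1. Record each antibody's response to untreated trimer.
2. Sample at 0, 2, 6, 12, 24, 48 and 72 hours, and measure promptly.
3. Use the lowest practical dilution for late samples, expecting background.
4. Calculate retention as 100 × response / untreated starting response, separately for each antibody.
5. Run native gels alongside to follow loss of the trimer band.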